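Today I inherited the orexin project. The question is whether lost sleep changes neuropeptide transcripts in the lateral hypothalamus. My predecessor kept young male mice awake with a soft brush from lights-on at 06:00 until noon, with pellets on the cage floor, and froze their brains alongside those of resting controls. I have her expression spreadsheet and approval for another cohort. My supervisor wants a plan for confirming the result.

First I must find out whether our procedure changes weight or feeding. I'll take noon weights on two quiet days, average them for each mouse, and compare that with its noon weight after treatment. In both groups I'll weigh the pellets, including fragments in the bedding.

Even surrounded by food, sleepless mice can end up about 5% lighter, and orexin neurons respond to hunger. Published experience is inconsistent, with appetite anywhere from unchanged to over double, so our own measurements must decide.

Should weight fall, pair-feeding would equalize meals and leave the deficit. I'll add undisturbed mice fasted from 06:00, with water, adjusting the restriction to match the loss and recording their sleep. Supplementing brushed mice is another option, provided it holds their weight and resting controls get the same food. Neither control is validated yet.

Should eating rise, I'll equalize rations or remove pellets from both groups, still watching for a deficit.

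All brains come out at noon, before any refeeding, with blood for corticosterone because brushing is stressful. I'll put most trust in transcripts that differ from both fed and fasted resting mice.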